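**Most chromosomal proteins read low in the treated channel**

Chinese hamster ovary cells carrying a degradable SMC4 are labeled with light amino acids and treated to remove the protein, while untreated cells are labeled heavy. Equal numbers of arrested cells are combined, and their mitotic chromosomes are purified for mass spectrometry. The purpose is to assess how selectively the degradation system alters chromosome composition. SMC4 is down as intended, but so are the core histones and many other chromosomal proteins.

**Likely cause.** Chromosomes short of condensin may break up during lysis and gradient centrifugation. Sharing a tube with the controls does not protect them, and their relative recovery can fall by about half. Everything they carry then reads low.

Dividing the existing ratios by histone H4 is an unreliable repair. Co-purifying proteins need not fall with chromosome yield, so the correction can make unchanged background appear enriched.

**Remedy.** Repeat the experiment, and mix only after purification.

1. Select a treatment time that still permits about 80% mitotic cells, even if some SMC4 remains. Poorer arrests introduce nuclei.
2. Purify heavy and light chromosomes in separate tubes under identical conditions. Start with extra treated cells, and pool about three preparations for each label.
3. Assay the DNA in both pools with PicoGreen. Stay in the linear range, and do this before adding SDS sample buffer.
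4. Choose a DNA mass m that the smaller pool can supply. Take a volume m/c from each, where c is that pool's DNA concentration, and process them as one sample. This is the step that removes the recovery bias.
5. Verify that every core histone ratio is close to one. Then calculate log2(R_protein/R_H4), with R as light/heavy.

**Verification.** The other condensin subunits should now drop selectively. If histones are still unbalanced, repeat the DNA assay and consider real histone loss before relying on H4. Reduced DNA yield per mitotic cell with normal spacing in a micrococcal nuclease ladder points to poor recovery.

**Limits.** Fragility has been inferred in one chicken cell line, so make those checks in your hamster cells. If yields are comparable, early mixing remains reasonable. Separate isolations have separate errors, so small effects must recur in independent pools. Because only surviving chromosomes are analyzed, confirm important changes by imaging intact cells.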